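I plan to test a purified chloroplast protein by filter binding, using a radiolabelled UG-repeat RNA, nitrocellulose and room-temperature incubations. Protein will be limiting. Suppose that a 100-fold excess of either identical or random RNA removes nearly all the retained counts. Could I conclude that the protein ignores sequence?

You would be multiplying the recipients while keeping their supply constant. Each then gets less, which can pass for an inability to respond. A fungus growing densely on agar barely colours in response to a distant bacterium, whereas sparse growth colours clearly, possibly because each cell receives more of the inducing chemical.

In your tube, protein is being shared out among RNAs. Plentiful weak binders could take most of it from the probe, so I would suspect the assay of understating any preference.

In DNA gel shifts, a protein competed away by 100-fold random sequence can still be strongly selective, and can prefer the probe's complement. Whether yours does either needs checking. Label the UG repeat, its complement, the duplex and scrambled controls of equal length and composition. Titrate protein against a trace of each in separate tubes, without competitor, and compare apparent dissociation constants. Until then, report that it binds RNA, including unrelated RNA in excess, and that its sequence preference is undetermined.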